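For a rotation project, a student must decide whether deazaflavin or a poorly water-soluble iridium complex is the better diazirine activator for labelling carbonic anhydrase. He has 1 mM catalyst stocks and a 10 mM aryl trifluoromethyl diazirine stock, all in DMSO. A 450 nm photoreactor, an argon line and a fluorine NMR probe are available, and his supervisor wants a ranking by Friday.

**1. Most people would start with both catalysts in 50% DMSO. Why could that mislead?**

It dissolves the iridium but shortens deazaflavin's life. Irradiated deazaflavin makes dimethyl sulfone from DMSO, accelerating its own decay, so it looks weaker than it would in a protein solution.

**2. What should he run instead?**

He should dilute 10 µL each of diazirine and deazaflavin stock into 980 µL of PBS, leaving only 2% DMSO, and run iridium equivalently in 50% DMSO. Sealed samples receive 10 minutes of argon, then 1, 2, 5 or 15 minutes of light, then 100 µM 4-(trifluoromethyl)benzoic acid. If R is the diazirine-to-standard ¹⁹F integral ratio and R₀ is the dark value, conversion is 100 × (1 − R/R₀) percent.

**3. What would make his ranking convincing?**

Because the solvent penalty is only roughly known, he should ideally test each catalyst in the other medium too, trusting buffer most. Absorption spectra before and after illumination will show whether a stalled reaction has lost its catalyst. Labelling carbonic anhydrase in aerated buffer settles the choice.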